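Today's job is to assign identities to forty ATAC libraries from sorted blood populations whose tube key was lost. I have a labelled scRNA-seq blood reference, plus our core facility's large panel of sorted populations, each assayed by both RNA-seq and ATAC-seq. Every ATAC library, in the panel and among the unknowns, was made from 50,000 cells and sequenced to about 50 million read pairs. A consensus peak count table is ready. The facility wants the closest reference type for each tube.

Do I need to collapse peaks into gene activity first? That can help when labels travel through paired data to individual cells, where most peaks go undetected and pooling seems to repay the loss of enhancers. These are deep bulk libraries on both sides, though, so open peaks will have solid counts. There is little sparsity to fix, and distal sites help distinguish blood lineages.

I will keep the peaks. I will score the panel's RNA against the reference, regress those scores on its normalized peak counts, and give each unknown its top predicted type.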